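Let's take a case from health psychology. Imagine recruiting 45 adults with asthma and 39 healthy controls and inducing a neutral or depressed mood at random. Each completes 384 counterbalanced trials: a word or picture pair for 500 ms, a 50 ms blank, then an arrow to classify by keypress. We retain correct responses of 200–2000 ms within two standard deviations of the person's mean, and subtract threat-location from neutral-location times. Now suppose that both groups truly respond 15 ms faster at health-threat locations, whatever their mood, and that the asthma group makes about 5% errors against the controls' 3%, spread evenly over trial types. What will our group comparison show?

Your 15 ms effect starts in each person's response times, and the first place data leave is the error filter. The asthma group loses about 19 of 384 trials and the controls about 12, leaving roughly 182 and 186 per probe location if all trials contribute. Because errors are spread evenly over trial types, this costs a trivial amount of precision without shifting the subtraction. To create a group difference, the losses would have to fall selectively on fast or slow responses at one location, which your scenario gives no reason to expect.

The 200–2000 ms window should remove very little. The two-standard-deviation cut removes roughly another 5%, mostly slow responses. With one cutoff per person, it takes slightly more from the slower, neutral-location trials, shrinking the effect by perhaps 1–3 ms. That happens in both groups, and their distributions would need very different shapes for the shrinkage to differ by even a couple of milliseconds.

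The subtraction then cancels any general slowing from asthma or mood, leaving the bias plus noise. Assuming a trial-to-trial standard deviation of roughly 100 ms, individual scores carry about 10 ms of error, and the group difference has a standard error of roughly 2–3 ms.

Your comparison should therefore show a similar positive bias in both groups, roughly 12–15 ms, with a difference near zero and no group-by-mood interaction beyond chance. The unequal error rates will not manufacture a difference in attentional bias.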